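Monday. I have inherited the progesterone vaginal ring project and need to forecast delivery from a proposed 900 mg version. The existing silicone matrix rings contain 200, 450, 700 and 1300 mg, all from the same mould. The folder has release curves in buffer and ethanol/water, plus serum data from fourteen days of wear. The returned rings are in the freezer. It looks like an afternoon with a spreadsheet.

My instinct is to multiply the 450 mg release by √2, but that assumes diffusion through silicone sets the pace. Progesterone has less than a millilitre of fluid to dissolve in. If that saturates, the ring can only replace what the body removes, and my promised 40% gain could be nearly zero.

So the freezer comes first. I need those rings extracted and their residuals subtracted from starting content. Meanwhile I'll overlay the buffer curves. Overlap would make me suspicious, though it might only reflect saturated flasks. Matching milligram losses from worn rings that are still mostly full would convince me, however widely the ethanol curves spread.

Next I'll fit each ethanol curve with a burst and two exponential pools, freeze the amounts, and divide both rates by (1 + γ) until day-fourteen release matches the mean loss during wear. That means four separate γ values, since sharing one would carry the bench differences into my forecast. I can then interpolate to 900 mg.

The supporting evidence is narrow, so I'll also try predicting the 700 mg ring with its wear data hidden.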